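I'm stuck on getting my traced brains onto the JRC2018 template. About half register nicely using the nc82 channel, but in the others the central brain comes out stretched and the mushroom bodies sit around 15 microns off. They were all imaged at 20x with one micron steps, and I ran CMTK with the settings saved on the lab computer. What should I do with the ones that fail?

Rerun the failures with a better starting alignment, since most can probably be rescued without reimaging. Stretching usually means the initial affine step went wrong and the warp then forced a fit. To check, reformat one failed nc82 stack using only its affine transform and overlay it on the template.

If that overlay is already wrong, the likeliest cause is a tilted brain or a mismatch in coverage, such as optic lobes present in the sample but absent from the template. In Fiji, rotate the brain to match, crop to similar coverage, and mask debris, treating every channel identically. Check that the slices run in the same direction as the template and that the voxel sizes survived export. Then initialize with make_initial_affine using centers of mass, or principal axes for intact, tilted brains, watching for flips. Run the affine with 6 and then 9 degrees of freedom, and only warp once it looks right.

If the affine looks good but the warp distorts it, suspect weak or uneven nc82, especially fading with depth. Correct the fading or apply local contrast normalization to that channel alone, then try a coarser final grid or a stronger Jacobian constraint. Downsampling both images to about one micron makes these trials much quicker.

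For stubborn brains, place 15 to 30 landmarks in BigWarp, spread through the depth on features such as the mushroom body lobe tips, calyces and ellipsoid body, and use that result as the input to CMTK. ANTs is another good option. Brains that are torn, squashed or missing part of the stack are better replaced, using coverslip spacers and imaging through the full depth.

Before applying the transforms to your traced neurons, inspect the mushroom bodies and central complex in every brain, including the apparent successes. They should agree with the template within a few microns. If you traced before rotating or cropping, apply those same changes to the tracing coordinates.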